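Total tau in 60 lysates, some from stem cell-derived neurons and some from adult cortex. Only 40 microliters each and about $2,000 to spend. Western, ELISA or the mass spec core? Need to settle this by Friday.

I'd use a total tau ELISA. Two plates cover 60 lysates in duplicate, typically for $1,200 to $1,600, and a few microliters of each is plenty.

Before ordering, confirm that both antibodies bind regions shared by all six isoforms, regardless of phosphorylation. Stem cell-derived neurons make mostly fetal 0N3R tau, while adult cortex makes all six.

Use spare strips first to test a pool of each sample type at 1:100 to 1:100,000, with matching lysis buffer in the standards. Then balance sample types across plates and normalize to total protein.

A Western is better for seeing isoforms or fragments, but quantifies poorly across this many samples. Mass spec makes sense for isoform ratios, though it will probably exceed your budget unless the core already runs a tau assay.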